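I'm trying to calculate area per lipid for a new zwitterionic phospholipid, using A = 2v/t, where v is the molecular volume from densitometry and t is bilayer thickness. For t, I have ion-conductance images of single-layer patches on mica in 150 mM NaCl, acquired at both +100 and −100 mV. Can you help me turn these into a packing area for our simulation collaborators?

Ion-conductance heights include the pipette's clearance, which is largest over nearly neutral surfaces and smaller over charged ones, whatever their sign. Averaging your biases therefore leaves neutral lipid looking too tall on mica, and could cut your calculated area by nearly half. Their difference gives charge contrast, almost linearly, but no thickness.

Obtain t first. Deposit enough lipid to form stacks and measure a lipid-to-lipid step, where clearances cancel, or use atomic force microscopy near 100 pN. A modelled clearance correction provides only an estimate. Then compute A, carrying through the thickness uncertainty.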